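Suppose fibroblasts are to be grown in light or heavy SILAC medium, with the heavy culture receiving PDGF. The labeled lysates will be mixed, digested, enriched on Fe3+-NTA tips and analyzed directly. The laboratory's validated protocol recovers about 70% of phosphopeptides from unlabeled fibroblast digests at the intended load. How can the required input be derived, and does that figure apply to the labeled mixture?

Let M be the amount of phosphopeptide loaded and r the fraction recovered. The eluate contains rM, so delivering an amount Q requires M = Q/r. The only question is whether labeling changes r.

It can when peptides receive tandem mass tags before enrichment. TMT-labeled phosphopeptides can pass through Fe3+-NTA, and the loss is hidden because r cancels from the channel ratios while specificity describes only the eluate. Such a workflow needs recovery measured with tagged material.

Here the label is SILAC. The cells incorporate amino acids containing heavier isotopes, and the resulting peptides have the same chemical groups as their light counterparts. No tag is attached and no labeling reagent accompanies the sample onto the tip. Both forms therefore bind as the unlabeled peptides did during validation, and r remains about 0.70.

It follows that M = Q/0.70, or roughly 1.4Q, counting light and heavy material together when setting the tip load. Prepare that amount, keep the validated loading buffer, and enrich as usual.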